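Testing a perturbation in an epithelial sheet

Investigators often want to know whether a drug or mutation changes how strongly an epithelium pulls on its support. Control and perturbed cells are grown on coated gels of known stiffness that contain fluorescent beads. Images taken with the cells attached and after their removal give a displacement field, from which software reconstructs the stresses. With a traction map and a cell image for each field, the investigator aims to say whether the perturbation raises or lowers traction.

The traction of an untreated epithelium can depend steeply on confluence, and may be almost three times as high at 80% coverage as in a closed sheet. If perturbed cells hold steady between those levels, they are weaker than controls before closure and stronger afterward. Even perfect matching at one coverage therefore gives an answer for that state alone. Confluence must be varied deliberately, especially when the perturbation affects adhesion.

Begin with a seeding pilot. Find densities that bring each group to about 80% and to complete closure with equal culture time and drug exposure, compensating for any slowed growth. Intermediate coverages help to locate the control transition. Then run all four conditions together, starting with two or three gels each in at least three independent experiments and adjusting for variability. Cell pairs may be added for cell-cell forces, although sparse cells are no substitute for sheets.

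For every field, note coverage and cell density, and keep almost closed fields separate from closed ones. Hold reconstruction settings constant. From the traction components tx and ty, compute T = sqrt(mean(tx² + ty²)) over the area occupied by cells. Average within gels and then within experiments. Obtain E = ln(T_perturbed / T_control) separately for each state, because pooling can cancel opposing effects. The interaction is E_confluent − E_subconfluent, reported with a confidence interval across experiments.

Interpretation rests on a plot of absolute traction against coverage. When controls decline and perturbed cells do not, the finding is a missing confluence-associated drop, which does not establish greater contractility. A flat response is credible only if it is tightly estimated and above noise. A second plot against cell density helps to assess crowding.

The reversal is known from a narrow set of conditions involving MEK inhibition, and its cause is unsettled, so its presence, size and threshold must be checked in each system. One state suffices for a question confined to it, provided the conclusion names that state and notes that the direction may differ elsewhere.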